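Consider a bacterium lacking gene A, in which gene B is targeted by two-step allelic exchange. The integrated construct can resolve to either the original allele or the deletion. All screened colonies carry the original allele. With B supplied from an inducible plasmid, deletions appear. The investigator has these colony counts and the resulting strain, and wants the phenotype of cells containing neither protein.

Declaring synthetic lethality would confuse recovery with viability. If a fraction p of resolutions yields deletions, with relative recovery w, their frequency is f = pw/(pw + 1 − p). Screening n independent colonies misses them with probability (1 − f)^n. Small p therefore mimics w = 0.

Plasmid loss bypasses p and eliminates leaky expression, so try it before depletion. Passage without antibiotic or inducer, and verify sensitive clones by PCR. Because suppressors could explain survival, sequence parent, intermediate, and cured strains, testing extra mutations by restoration and separate disruption. Assay verified nulls without either additive.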